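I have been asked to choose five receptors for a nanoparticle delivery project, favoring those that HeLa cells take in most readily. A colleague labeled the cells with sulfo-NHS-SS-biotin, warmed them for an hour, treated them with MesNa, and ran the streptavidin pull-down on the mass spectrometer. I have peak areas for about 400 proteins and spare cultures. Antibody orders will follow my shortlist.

I can't simply rank these areas. An abundant receptor that never moves could score well on biotin that escaped MesNa.

First I need the surviving fraction, r, from labeled, never-warmed, stripped cells, and uptake, f, from warmed, stripped cells minus that background. I'll fix, permeabilize and stain with fluorescent streptavidin for flow cytometry, scaling both to unstripped cells. The false share is r(1 − f)/[f + r(1 − f)]. If both are 2%, half the signal is background. Residuals differ between labs, so I can't borrow a value.

If this could change my shortlist, I'll repeat the experiment. After stripping and quenching, intact cells get 25–50 µg/mL free streptavidin for 30 minutes on ice. Five washes before lysis should keep the excess from hiding internalized biotin. Evidence for this block is thin, so I'll check that never-warmed cells match unlabeled ones and that internal staining survives.

Either way, I'll subtract an identically processed never-warmed sample peptide by peptide, set aside receptors near background, and rank the rest against their surface abundance.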